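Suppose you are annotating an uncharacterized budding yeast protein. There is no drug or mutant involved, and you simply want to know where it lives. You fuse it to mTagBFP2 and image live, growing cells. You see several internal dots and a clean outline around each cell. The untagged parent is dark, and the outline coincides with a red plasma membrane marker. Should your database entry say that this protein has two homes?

In budding yeast, many mTagBFP2 fusions to internal proteins show spurious plasma membrane signal, which can appear in one experiment and vanish in the next. Now consider your controls. The dark parent excludes autofluorescence, and the marker tells you where the fusion is. Neither tells you whether the tag put it there. Switching termini would keep the same suspect fluorophore.

So build a GFP version with the same promoter, linker, terminus and copy number. Image both strains together on at least three separate days, and record each day's fraction of cells with rings. Annotate the plasma membrane only if GFP reproducibly shows it too. If the ring is only ever blue, report a probable tag artifact. Keep the dots under consideration, because internal signal often remains usable, and check them against markers of the expected organelle and of others.

This warning rests on qualitative observations from one laboratory, and the cause and frequency are unknown. Your ring could be real, and the second tag is how you test that.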